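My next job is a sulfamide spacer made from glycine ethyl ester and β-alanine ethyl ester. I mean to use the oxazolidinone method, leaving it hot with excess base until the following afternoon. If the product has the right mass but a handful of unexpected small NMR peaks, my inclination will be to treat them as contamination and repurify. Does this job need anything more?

I should keep the route and repurify as usual. Extra peaks would make me pause with an aspartate–glutamate or glutamate–glutamate sulfamide, because this chemistry can give those as diastereomer mixtures. But neither glycine nor β-alanine has a stereocentre, so my spacer has no epimer, however long I heat it. There is no opposite enantiomer from which to make a reference, either. I'll compare any stray peaks with solvents and starting materials, consider rotamers if they persist, and use the spacer once it is clean.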